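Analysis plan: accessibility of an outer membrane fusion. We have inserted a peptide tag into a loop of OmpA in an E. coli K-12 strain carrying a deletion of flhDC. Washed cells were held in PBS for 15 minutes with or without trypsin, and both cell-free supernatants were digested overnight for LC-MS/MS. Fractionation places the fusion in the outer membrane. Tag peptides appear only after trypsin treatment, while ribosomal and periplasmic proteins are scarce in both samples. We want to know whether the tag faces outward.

Peptides appear only in treated supernatants when trypsin cuts exposed proteins, but also when it changes the release or recovery of soluble exported ones. In flagellated cells, FlgM can therefore pass for a surface protein, even against a fully digested control. Our strain lacks flhDC, so it builds no flagellar export apparatus, and our target is anchored in the membrane. That concern does not apply. We will subtract the control as usual and, given the low leakage markers, report the tag as accessible from outside the cell.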